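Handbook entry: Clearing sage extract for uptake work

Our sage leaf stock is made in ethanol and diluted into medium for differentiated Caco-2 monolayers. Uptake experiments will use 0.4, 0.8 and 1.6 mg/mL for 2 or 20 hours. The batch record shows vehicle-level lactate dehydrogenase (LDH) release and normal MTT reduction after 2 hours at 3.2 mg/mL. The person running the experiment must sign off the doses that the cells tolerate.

1. Test the working doses themselves, within one twofold series from 0.05 to 1.6 mg/mL. Harmful constituents may precipitate at 3.2 mg/mL, so doses four to eight times lower could still damage membranes.
2. Dilute in ethanol, then add equal volumes to medium, so that solvent stays constant. Include vehicle and full-lysis wells.
3. Read cell-free mixtures at 370 nm, for flavonoids, before and after a brief, slow spin. If 100 × (before − after) / before rises with dose, material is precipitating.
4. Measure LDH at both times, because longer exposure can lower the damaging dose. Percentage release is 100 × (treated − vehicle) / (lysis − vehicle).
5. Run MTT on the washed monolayers, but let leakage decide, since leaking cells can still reduce MTT.
6. Sign off only tested doses below the first that exceeds 10% release, because recovery above it is suspect. If 0.05 fails, go lower.
7. Add extract to lysate to detect assay suppression, and recheck LDH during uptake, which leakage can distort.

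Evidence for this reversal is limited, so establish each extract's own curve.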